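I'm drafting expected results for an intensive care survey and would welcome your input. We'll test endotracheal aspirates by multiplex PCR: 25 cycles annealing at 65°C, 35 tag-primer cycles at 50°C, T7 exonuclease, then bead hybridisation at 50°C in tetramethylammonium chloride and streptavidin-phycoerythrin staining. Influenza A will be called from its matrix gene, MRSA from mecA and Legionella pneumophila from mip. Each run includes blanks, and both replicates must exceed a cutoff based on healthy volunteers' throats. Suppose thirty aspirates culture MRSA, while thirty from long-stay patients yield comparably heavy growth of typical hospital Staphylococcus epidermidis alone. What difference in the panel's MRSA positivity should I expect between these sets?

The comparison turns on what mecA identifies. It marks methicillin resistance and sits on the mobile SCCmec element, which S. aureus shares with coagulase-negative staphylococci. Roughly 70 to 90% of hospital S. epidermidis isolates carry it, and their gene is essentially identical to that in MRSA. Neither annealing at 65°C nor stringent hybridisation in tetramethylammonium chloride can separate them, because the primers and probe are finding their intended sequence.

Could the cutoff still exclude these samples? That would require healthy throats to give about as much mecA signal as a heavily colonised aspirate. Healthy throats may contain some resistant staphylococci, but usually at far lower loads. Your two sets have comparably heavy growth, and sixty total cycles will tend to compress any remaining difference, so a threshold high enough to reject resistant S. epidermidis would also reject much of the MRSA. The blanks will stay clean and the replicates will agree, since the gene really is in the specimen.

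I would therefore expect only a small difference. As rough estimates, 29 or 30 of the MRSA aspirates and 21 to 27 of the S. epidermidis aspirates will be called MRSA positive. That gap of about 10 to 30 percentage points mainly reflects how many S. epidermidis populations lack mecA, and it could be smaller still in long-stay patients with heavy antibiotic exposure. Report the current result as "mecA detected". To call MRSA, add an S. aureus-specific target such as nuc, ideally with an SCCmec-orfX junction assay. Keep culture confirmation for mixed samples, because susceptible S. aureus alongside resistant S. epidermidis will give both nuc and mecA signals.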